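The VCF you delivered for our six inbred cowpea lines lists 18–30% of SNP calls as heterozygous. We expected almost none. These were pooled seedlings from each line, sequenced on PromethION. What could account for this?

The likeliest explanation is that many of these are false hets from reads mapped to the wrong copy of a repeated sequence, although we need to check the alignments to confirm that. Where your lines carry copies that the reference lacks, their reads stack on one locus and the differences look heterozygous, even at high mapping quality. Seeing it in all six lines favours a shared cause like this.

The percentage also counts only variant sites, so a line close to the reference can show a high figure from a modest number of false calls.

The main possibilities leave different patterns:

- Extra or collapsed copies give tight clusters of hets with raised depth, often at the same positions across lines. Masking those regions, or calling against a closer assembly, deals with them.
- Variation among the pooled seedlings gives normal depth and hets that differ between lines. Residual segregation produces long blocks, while an off-type seed or outcross produces widespread hets at a fairly consistent minor allele fraction. The fix is to sequence one plant per line and purify the stock if needed.
- Nanopore errors give low-quality calls with skewed allele fractions or strand bias, often near homopolymers or methylated sites. Super-accuracy basecalling and a matching variant caller model should reduce them.

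The quickest check needs no new sequencing. We should plot het density, depth and allele fraction along each chromosome, compare positions across the six lines, and confirm the models used. It would help to know how many seedlings went into each pool and how many generations separate that seed from a single plant.

Meanwhile, use high-quality homozygous SNPs outside the het clusters, and treat the hets as missing rather than converting them to homozygous calls. If doubt remains, genotype eight to ten individual seedlings from an affected line at a dozen suspect sites. Real variation will differ among plants, duplicated sequence will look heterozygous in every plant, and sequencing errors will disappear.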